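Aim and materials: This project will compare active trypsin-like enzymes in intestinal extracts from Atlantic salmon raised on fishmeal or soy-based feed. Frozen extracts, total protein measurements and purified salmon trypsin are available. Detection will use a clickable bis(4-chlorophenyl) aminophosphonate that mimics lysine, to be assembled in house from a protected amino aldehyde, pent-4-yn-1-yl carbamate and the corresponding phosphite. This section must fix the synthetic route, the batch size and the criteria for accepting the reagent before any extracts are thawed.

Primary decision: The side-chain nitrogen will enter the Birum-Oleksyszyn condensation as an azide. Boc is rejected because singly protected aminopentanal cyclises and the doubly protected form yields a twentieth of theory at best, possibly through Lewis acid removal of one Boc. Phthalimide is rejected because hydrazine threatens the phosphonate esters.

Precursor: We will heat 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours, extract into ether, and wash out inorganic azide ahead of any exposure to dichloromethane, acid or copper. Given the explosion hazard, batches will be small, shielded and never distilled. Dess-Martin periodinane in dichloromethane, over 4 hours from 0 °C to room temperature, will supply 5-azidopentanal.

Condensation: Aldehyde, carbamate and phosphite will react for 16 hours at room temperature. Yields around 60–70% are reasonable for the azide route, but precedent is sparse and the 4-chlorophenyl ester is an extrapolation. We will therefore screen copper(II) triflate in dichloromethane, copper(II) triflate in THF, bismuth triflate in THF and boron trifluoride etherate in acetonitrile on small portions of one aldehyde batch. Selection will rest on our isolated yields, since results with different aldehydes cannot rank catalysts. Copper reactions will contain no added reductant, which could promote cycloaddition. Triphenyl phosphite with copper triflate in dichloromethane will serve as the positive control.

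Amine release: The product will be treated with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, with water for iminophosphorane hydrolysis, and then filtered.

Batch size: Starting moles will equal required moles divided by the product of all fractional pilot yields, including the reduction.

Acceptance: Infrared spectroscopy must show azide loss, and NMR and mass spectrometry must confirm the alkyne and both aryl esters. Progress curves and jump dilution with salmon trypsin will assess reversibility, which gel labelling alone cannot settle. Every feed comparison will include inhibitor-pretreated controls.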